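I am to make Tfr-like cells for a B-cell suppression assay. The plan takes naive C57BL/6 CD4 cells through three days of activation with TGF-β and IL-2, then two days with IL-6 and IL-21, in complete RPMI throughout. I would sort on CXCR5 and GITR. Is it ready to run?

It builds a phenotype in instalments, assuming that the first survives the second. But a freshly induced state can be undone by whatever comes next. Here the first instalment is FoxP3, and IL-6 with IL-21 erodes it. Tregs isolated from immunised mice tolerate that pair, but mine will be culture-induced. Most of my CXCR5+ cells would lack FoxP3, and I might blame weak suppression on Tfr cells when I had hardly any.

So I'll rewrite it. TGF-β is known to induce both markers in a single culture. I'll seed 4×10⁴ cells per 200 µL on anti-CD3 and anti-CD28, immediately adding TGF-β (5 ng/mL to start) and 10 µg/mL each of anti-IFN-γ and anti-IL-4. There will be no IL-6, IL-21, extra IL-2 or IL-2 blockade. On day 3.5 I expect roughly 40% double-positives, and I'll confirm FoxP3 in the sorted cells by intracellular staining.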